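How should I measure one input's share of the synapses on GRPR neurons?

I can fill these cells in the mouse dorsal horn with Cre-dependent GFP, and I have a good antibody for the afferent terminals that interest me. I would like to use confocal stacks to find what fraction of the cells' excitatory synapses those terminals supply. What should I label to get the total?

Most people would reach for a Homer antibody, but it barely stains many excitatory synapses on GRPR neurons, despite bright neighbouring puncta and undiminished Homer1 mRNA. Your total would be too low, and the fraction could err in either direction.

Instead, inject a Cre-dependent PSD95-tagRFP virus together with your GFP vector. On dendrites expressing both, mark red puncta in spines and shafts across the tree while the afferent channel is hidden. Then reveal it and divide the puncta apposed to labelled terminals by all those marked.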